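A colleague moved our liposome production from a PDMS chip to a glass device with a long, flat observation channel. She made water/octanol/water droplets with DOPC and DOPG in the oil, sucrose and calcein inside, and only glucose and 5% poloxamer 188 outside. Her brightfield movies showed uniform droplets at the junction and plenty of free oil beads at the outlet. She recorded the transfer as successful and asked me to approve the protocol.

I would wait for a fluorescence check. Oil beads appear whether a vesicle survives or bursts, and vesicles show poorly in brightfield. Her recipe has no glycerol, and under that condition 5% poloxamer can rupture the membrane as octanol pulls away. Switching to glass does not remove that risk. Some labs lose nearly everything while others routinely get intact vesicles, for unknown reasons.

She should add a membrane label to a small batch and count the vesicles retaining calcein. If they are plentiful, the recipe can stay. If she finds few, against a bright background, she should try 0.1% w/v poloxamer outside and 0.02% inside.

Persistent oil caps would mean that separation has stalled. In her salt-free solutions, she can then slow the flow to about 1 mm/s, make droplets about 1.2 times the channel height, and allow 30 seconds of residence. More lipid or more DOPG may also help, followed if necessary by one minute at 2,000 × g. These remedies come from a single setup, so she should recount after each change.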